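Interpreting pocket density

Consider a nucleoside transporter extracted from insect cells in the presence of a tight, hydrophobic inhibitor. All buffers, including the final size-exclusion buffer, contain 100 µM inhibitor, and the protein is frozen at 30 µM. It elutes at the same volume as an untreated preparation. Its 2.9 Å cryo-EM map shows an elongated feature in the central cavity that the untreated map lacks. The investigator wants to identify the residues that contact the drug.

Dismissing this feature as detergent would throw away a well-supported ligand assignment. Doubt about occupancy is warranted when a drug is supplied only during extraction and the columns are run without it. Even a reputedly irreversible inhibitor may then be missing, and the remedy is to dose the purified protein.

Here, however, the purified transporter was surrounded by excess inhibitor until it was frozen. A separate dose would repeat what the final buffer has already done. There is also no size shift to suggest a captured host complex.

Proceed with ordinary model building. Refine the protein first, generate restraints for the inhibitor, and fit it into the cavity density. Refine the two together, inspect the geometry and clashes, and list residues within about 4 Å of the ligand as candidate contacts.

Experience with ligand retention differs among laboratories, so finish with the routine check. The feature should match the drug's shape, appear in both half-maps, and remain absent from the untreated map at comparable resolution and contour.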